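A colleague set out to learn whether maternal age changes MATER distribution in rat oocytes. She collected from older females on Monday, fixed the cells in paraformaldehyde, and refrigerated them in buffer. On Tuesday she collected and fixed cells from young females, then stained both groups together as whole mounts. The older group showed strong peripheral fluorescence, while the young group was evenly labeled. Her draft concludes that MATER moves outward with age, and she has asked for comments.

Age is confounded with storage, because only the older group waited overnight. In mouse oocytes fixed with paraformaldehyde, that wait alone can give lattice proteins such as MATER an artificial rim. Sharing an antibody mixture does not correct this, and lengthening the incubation to reach the center can produce the same rim. She should repeat the work, staining each group on its collection day.

1. Fix fresh oocytes for 30 minutes in 4% paraformaldehyde, then wash.
2. Permeabilize with 0.5% Triton X-100 for 30 minutes.
3. Pass the cells through three five-minute washes of PBS with 1% BSA and 0.5% normal serum. Allow no overnight storage or blocking.
4. Incubate in primary for one hour at room temperature.
5. Wash, incubate in secondary for one hour at room temperature, wash again, and mount.
6. Draw profiles across unsaturated equatorial images and calculate mean cortical intensity over mean interior intensity, omitting the nucleus. Even labeling gives about one.
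7. Confirm any remaining peripheral enrichment in paraffin sections or cryosections, which open the interior to antibody.

If she needs a break, it should come after the primary, with cells held overnight in buffer at 4 °C. If a long primary proves necessary, she can fix in 10% neutral buffered formalin, but this restores only part of the interior signal and helps MATER less than PADI6. A normal tubulin channel would not validate her images, since tubulin is much less affected.

This advice rests on sparse evidence for two mouse proteins, and findings differ among laboratories. Rat oocytes may behave differently, and one hour is only a working starting point. She should therefore split each age group, staining half immediately and half after a night in buffer. A ratio that climbs with storage exposes an artifact. An age difference that persists with prompt staining and in sections would support her conclusion.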